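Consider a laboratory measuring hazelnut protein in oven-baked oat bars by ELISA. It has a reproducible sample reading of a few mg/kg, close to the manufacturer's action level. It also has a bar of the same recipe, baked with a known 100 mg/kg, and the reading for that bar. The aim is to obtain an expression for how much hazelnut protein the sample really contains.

A bar containing c reads y = cR(c), where R is recovery. Correcting with the concentrated bar gives cR(c)/R(100), which equals c only if the recoveries match. If R falls from about 0.8 to 0.4, as it can for baked egg, the answer is halved, and replication cannot help. Hazelnut's curve must be measured. Therefore, bake hazelnut into references spanning the action level. Between neighbouring finished contents c1 and c2, reading y1 and y2, the response is approximately straight, giving c = c1 + (y − y1)(c2 − c1)/(y2 − y1) within that interval only.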